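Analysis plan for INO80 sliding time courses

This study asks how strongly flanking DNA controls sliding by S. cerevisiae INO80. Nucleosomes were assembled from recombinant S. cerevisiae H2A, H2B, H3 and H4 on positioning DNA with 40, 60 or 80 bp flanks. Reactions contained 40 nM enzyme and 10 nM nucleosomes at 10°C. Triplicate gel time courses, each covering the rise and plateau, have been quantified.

Sliding rates can mislead when a remodeler is given histones from a distant species, as when yeast INO80 acts on frog nucleosomes. Here all four histones come from the enzyme's own organism, so no additional substrate comparison is needed. We will fit each replicate's remodeled fraction to y = p + (y0 − p)exp(−kt), with y0 the starting value and p the plateau. We will report the mean and standard deviation of the rate constant k for each flank, along with its ratio to the 80 bp value.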